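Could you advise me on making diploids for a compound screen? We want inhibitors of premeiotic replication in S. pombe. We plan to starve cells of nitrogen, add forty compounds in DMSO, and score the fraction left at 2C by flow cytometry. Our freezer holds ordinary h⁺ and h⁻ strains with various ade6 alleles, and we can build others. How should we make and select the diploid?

Your score counts cells that fail to do something, so it assumes that all of them were able to begin. When a selection secures less than the process requires, cells that could never start get counted alongside those you have stopped.

Meiosis needs both mating types, whereas ade6 complementation selects only for diploidy. Diploids made that way from your stocks include cells expressing just one type, probably because mat1 still switches. These should sit at 2C and resemble inhibited cells. Others mate and swell the higher peaks, so a compound that merely alters mating could shift your score.

Start instead from prototrophic mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 deletion. Link natMX to one mat1 allele and hphMX to the other. Mate them on malt extract agar, and streak the next day on yeast extract agar with both antibiotics, so that growth demands both alleles. Seed each screening run from fresh double-resistant colonies, and confirm that the DMSO control sporulates within 24 hours without mating.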